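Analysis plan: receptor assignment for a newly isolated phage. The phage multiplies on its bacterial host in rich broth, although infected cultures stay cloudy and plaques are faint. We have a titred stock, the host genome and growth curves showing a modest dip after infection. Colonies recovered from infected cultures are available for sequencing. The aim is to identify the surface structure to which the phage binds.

Sequencing these colonies now could pin the receptor on an irrelevant mutation. Sensitive cells that display little receptor survive infection and swamp the rare true mutants, and receptor display can depend on the medium.

We will therefore first find conditions in which the phage clears the parent. Cultures starting at 10⁵ CFU/mL will be followed for 24 hours in rich and minimal media, with and without one phage per cell. We will divide each infected curve's area by its control's and choose a medium giving a low ratio and visible clearing. That medium will be used for precultures, selection, purification and retesting, since a return to rich broth could make even the parent look resistant.

Survivors from independent cultures will be streaked three times, confirmed as resistant and sequenced alongside the parent. A receptor assignment will require loss of adsorption, with complementation restoring both adsorption and plaquing.

Evidence for this medium effect is narrow and results differ between laboratories, so our own curves will decide whether it applies.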